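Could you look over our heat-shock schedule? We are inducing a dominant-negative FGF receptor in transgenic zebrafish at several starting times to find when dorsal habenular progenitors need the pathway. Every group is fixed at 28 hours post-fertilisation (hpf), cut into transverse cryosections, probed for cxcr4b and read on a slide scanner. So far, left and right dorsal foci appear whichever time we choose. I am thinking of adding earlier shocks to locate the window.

Move the fixation time before adding shocks. Your foci at 28 hpf are most likely the two groups of cxcr4b-positive projection neurons in the pineal. Habenular expression is barely starting, on the left, so a shock that abolished the progenitors could leave your sections looking unchanged.

Keep the induction series, return the fish to 28.5°C, and collect each group at about 36 hpf and again at 48 hpf. Heat can shift development, and these ages are only a guide, so include shocked non-transgenic siblings matched for stage. Nearly all must show habenular cxcr4b before a blank means anything.

On serial sections from the first collection, detect cxcr4b fluorescently alongside HuC/D and nuclei. Follow the pineal through the series and give each habenula beside it its own score. If the scanner cannot resolve the boundary, use dorsal confocal views of whole heads. Probe the second collection for habenular brn3a. The retina and tectum provide staining controls for cxcr4b and brn3a respectively.

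Shock times that remove both habenular markers define your candidate window for an early requirement.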